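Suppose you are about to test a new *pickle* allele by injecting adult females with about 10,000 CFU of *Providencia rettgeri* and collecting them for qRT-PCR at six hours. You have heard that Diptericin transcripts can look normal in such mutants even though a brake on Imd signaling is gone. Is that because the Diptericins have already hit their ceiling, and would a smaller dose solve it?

Under these conditions, losing Pickle or Pirk lifts *Attacin D* (*AttD*) above infected wild type but does not lift *DiptA* or *DiptB*. A ceiling is only one possible reason. These regulators might instead act on Diptericins weakly or at other times, so a smaller dose is an unproven fix.

1. Keep your dose and make *AttD* the primary readout. Its induction here needs Imd alone, which matters because Toll input hides Pickle loss.
2. Infect wild type, your mutant and a *pirk* mutant together, and keep unchallenged flies of each. Results differ between labs, so you need a line known to be derepressed.
3. Measure all three transcripts in the same cDNA, relative to infected wild type, because the question is whether the mutant overshoots a normal response.
4. Inspect the *pirk* samples first. If no transcript is elevated, change the time, dose or transcript before trusting a negative result.
5. If *AttD* reveals *pirk*, score your allele on it, whatever the Diptericins do. Confirm any increase over a deficiency, since genetic background can distort one transcript.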